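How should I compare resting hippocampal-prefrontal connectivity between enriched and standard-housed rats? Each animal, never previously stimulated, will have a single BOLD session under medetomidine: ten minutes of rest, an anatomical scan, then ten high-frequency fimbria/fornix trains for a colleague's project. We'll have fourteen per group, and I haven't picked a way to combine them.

Best answer: Sessions involving strong stimulation raise the possibility that some subjects get pushed into another state, leaving group averages dependent on the mix. These trains do evoke a prolonged first hippocampal response in around half of sessions, probably through afterdischarges, and later responses differ as well. Your colleague should compare within response classes.

To distort a measurement, though, that event has to precede it. Your resting data will be complete before any rat receives its first train, so whatever follows cannot reach them.

Use all your animals in the ordinary way. Apply your normal motion and nuisance corrections to the resting run, correlate the two regional time courses, and Fisher-transform the coefficient. Then compare housing groups with one value per rat.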